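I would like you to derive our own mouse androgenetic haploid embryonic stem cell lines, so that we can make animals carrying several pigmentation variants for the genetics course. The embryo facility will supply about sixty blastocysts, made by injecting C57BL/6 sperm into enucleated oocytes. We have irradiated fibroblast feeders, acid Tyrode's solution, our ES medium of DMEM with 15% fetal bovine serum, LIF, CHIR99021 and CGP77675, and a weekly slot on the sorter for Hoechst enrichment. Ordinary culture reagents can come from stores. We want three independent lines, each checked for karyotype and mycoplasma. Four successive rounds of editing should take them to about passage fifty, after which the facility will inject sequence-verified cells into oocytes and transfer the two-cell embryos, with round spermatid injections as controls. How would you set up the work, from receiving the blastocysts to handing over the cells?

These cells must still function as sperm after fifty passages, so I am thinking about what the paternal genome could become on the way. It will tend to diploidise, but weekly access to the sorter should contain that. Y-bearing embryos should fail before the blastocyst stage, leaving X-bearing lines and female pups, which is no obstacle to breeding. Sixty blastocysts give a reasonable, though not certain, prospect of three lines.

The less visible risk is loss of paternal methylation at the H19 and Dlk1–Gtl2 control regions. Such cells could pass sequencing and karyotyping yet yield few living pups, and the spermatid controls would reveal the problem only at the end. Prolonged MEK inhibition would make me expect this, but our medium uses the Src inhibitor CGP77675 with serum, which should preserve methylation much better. Better than MEK inhibition may still fall short, however, and what matters is whether the protection lasts to passage fifty. Only long-term culture of such lines could show that it tends not to. With serum present, the imprints fade after reassuring early passages and fewer pups are born. Withdrawing serum early preserves them much better, although the basal medium changes too, so serum is only the probable culprit. Starting without serum usually fails at the first passage.

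Accordingly, I would use our present medium just for the outgrowth of zona-free blastocysts and the first one or two passages. All later culture would be in serum-free DMEM/F12 and Neurobasal with N2, B27 and GlutaMAX, still on feeders with LIF and both inhibitors. Regular haploid sorting, karyotyping and mycoplasma tests would proceed as requested for three lines. Because single clones can still lose their marks, I would check both control regions by bisulfite sequencing at banking and after each edit, and supply only sequence-verified haploid clones that remain highly methylated.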